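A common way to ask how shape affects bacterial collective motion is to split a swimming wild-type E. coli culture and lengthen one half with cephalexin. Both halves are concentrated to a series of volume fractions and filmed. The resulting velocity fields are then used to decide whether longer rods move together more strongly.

Consider why neighboring cells share a velocity. Either flow carries them together or they are attached, and a velocity correlation records both. Cephalexin can change both, because it lengthens cells and can strongly increase aggregation through Antigen 43, the adhesin encoded by flu.

Attachment requires encounters, so it grows with density, just as collective flow does. Normal dilute swimming therefore cannot exclude it, and normalizing to dilute values cannot cancel it. It must be excluded experimentally:

1. Inspect both cultures for clumps at the highest density and longest observation time.
2. If Antigen 43 causes clumping, use Δflu for both lengths.
3. Verify that the untreated mutant matches its parent in collective motion and chemotaxis, and that elongated mutants swim normally and stay dispersed.

Now calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier-transformed velocity and A is the imaged area. At the high-density peak position, subtract the dilute value, and compare these amplitudes at equal volume fraction. Doubling length may weaken collective motion or leave it unchanged. Evidence for that is narrow, so test several chamber heights.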